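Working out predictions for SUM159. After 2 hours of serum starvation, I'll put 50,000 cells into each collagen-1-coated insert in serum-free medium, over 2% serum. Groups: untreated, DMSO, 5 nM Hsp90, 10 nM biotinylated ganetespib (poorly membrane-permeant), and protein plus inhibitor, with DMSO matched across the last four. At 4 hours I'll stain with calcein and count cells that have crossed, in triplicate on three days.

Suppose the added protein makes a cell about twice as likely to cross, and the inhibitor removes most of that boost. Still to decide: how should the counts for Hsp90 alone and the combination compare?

A SUM159 cell spends two hours without serum, is detached, and lands on collagen above a serum source. It settles and attaches over roughly the first hour, leaving about three hours to move through a pore. Added Hsp90 is available at its surface throughout, while the biotinylated inhibitor stays largely outside, mostly sparing the intracellular chaperone. At staining, the cell should still be alive and able to cleave and retain calcein.

Could the treatments change the number of live cells enough to mimic altered crossing? A twofold gain would need an extra division within four hours, against a cycle of roughly a day. A survival explanation would need about half the control cells to die and Hsp90 to rescue them, or the inhibitor to kill a similarly large share. Neither is plausible after about six hours in little or no serum and a brief exposure to 10 nM of a poorly permeant compound.

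The counts should therefore follow the crossing probabilities. Hsp90 alone should give about twice the DMSO count, and the combination should be clearly lower, near or slightly above DMSO. As a rough illustration, 100 cells with DMSO would correspond to 200 with Hsp90 and 110 to 130 with both.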